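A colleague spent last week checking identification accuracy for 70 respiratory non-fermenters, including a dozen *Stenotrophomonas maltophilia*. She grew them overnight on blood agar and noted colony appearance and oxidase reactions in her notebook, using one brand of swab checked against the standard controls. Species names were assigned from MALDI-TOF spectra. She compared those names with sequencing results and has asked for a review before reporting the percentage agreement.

Trusting one oxidase product after standard controls is usual, but it can miss product-dependent positives in *S. maltophilia*. That matters when software such as MicroScan's takes an oxidase entry, because one positive can change the species reported. There, you would verify the product on several *S. maltophilia* isolates and confirm suspect positives with another brand.

Here, the names came from mass spectra, so the notebook readings could not affect them. She needs no second product. She should divide the matching identifications by 70 and report the agreement as planned.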